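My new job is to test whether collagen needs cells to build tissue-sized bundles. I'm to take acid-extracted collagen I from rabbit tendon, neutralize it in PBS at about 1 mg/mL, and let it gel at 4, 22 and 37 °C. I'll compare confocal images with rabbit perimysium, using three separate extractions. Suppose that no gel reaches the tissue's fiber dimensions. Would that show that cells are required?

This reconstruction leaves out more than the thing being tested. Moving from tissue to buffer also removes the mass of surrounding macromolecules, and these can promote association simply by taking up space. When several things are removed together, a failure can't be assigned to any one of them.

All three of my gels would lack both cells and crowding. The cold one feels like collagen's best chance, but if it isn't, I'd underestimate what the protein can do and credit the difference to cells.

Rat-tail collagen gives me reason to doubt it. Although finest when uncrowded, it forms long, thick, perimysium-like bundles at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Chilling doesn't get as far, nor do longer PEGs at that occupancy, possibly because of their viscosity.

I don't know that rabbit collagen follows suit, so I'll test it with rat-tail alongside. I'll mix each, at 2.25 mg/mL and pH 7.5, with an equal volume of 8 kDa PEG in PBS, trying final concentrations around 200 mg/mL. After one hour at 37 °C and two washes, I'll measure whether these cell-free fibers reach the tissue's width and length.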